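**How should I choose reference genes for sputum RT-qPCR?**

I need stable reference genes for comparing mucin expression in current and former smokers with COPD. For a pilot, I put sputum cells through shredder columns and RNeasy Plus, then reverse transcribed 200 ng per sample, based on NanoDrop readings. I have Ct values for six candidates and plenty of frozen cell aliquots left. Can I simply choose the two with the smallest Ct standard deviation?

**Best answer**

That ranking assumes equal RNA input, which you may not have. Sputum RNA prepared this way can contain considerable bacterial DNA, probably because bacteria survive lysis and the eliminator captures only liberated DNA. NanoDrop counts it, so some Ct scatter may reflect contamination.

Re-extract before ranking, since repeatedly digesting your existing RNA with DNase would degrade it. Take about a million cells in 350–600 µL of RLT Plus and **vortex for 5 minutes with mixed 0.5 and 1.0 mm ceramic beads**. Spin for 1 minute at 12,000 × g, apply the supernatant to the gDNA eliminator, and purify the flow-through without DNase.

The supporting evidence is sparse, so compare matched aliquots with and without beads. Use universal bacterial primers on RNA that has not been reverse transcribed, plus a no-template control for contaminated polymerase. Look for the band to disappear with beads.

Then repeat the candidate panel. Bacterial RNA still contributes to absorbance, so judge stability from ratios between candidates, as geNorm does, rather than from raw Ct spread alone.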